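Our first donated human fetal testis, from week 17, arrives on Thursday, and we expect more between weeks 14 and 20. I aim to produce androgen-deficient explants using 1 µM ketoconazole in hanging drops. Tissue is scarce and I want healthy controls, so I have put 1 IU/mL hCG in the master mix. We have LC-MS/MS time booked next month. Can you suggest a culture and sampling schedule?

Remake the master mix without hCG or LH before Thursday. Stimulation can cancel the testosterone drop you are trying to create. Even at your ages, unstimulated tissue secretes enough over two weeks for inhibition to show.

Use MEMα containing 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Allocate each donor's 1 mm³ fragments to vehicle, ketoconazole, or a separate 1 IU/mL hCG responsiveness control, with 0.1% DMSO throughout. Change the 40 µL drops completely every 48 hours, building one 14-day pool per fragment.

Assay testosterone and androstenedione, express suppression as 100 × (1 − treated/that donor's vehicle mean), and pair your tests by donor. Expect testosterone to fall by only about a third or somewhat more, which leaves little room for masking. Avoid jumping to 10 µM, which can disrupt cords.

Experience with hCG varies between laboratories, and masking is poorly documented. When you have spare fragments, check it by comparing hCG plus ketoconazole with hCG alone.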